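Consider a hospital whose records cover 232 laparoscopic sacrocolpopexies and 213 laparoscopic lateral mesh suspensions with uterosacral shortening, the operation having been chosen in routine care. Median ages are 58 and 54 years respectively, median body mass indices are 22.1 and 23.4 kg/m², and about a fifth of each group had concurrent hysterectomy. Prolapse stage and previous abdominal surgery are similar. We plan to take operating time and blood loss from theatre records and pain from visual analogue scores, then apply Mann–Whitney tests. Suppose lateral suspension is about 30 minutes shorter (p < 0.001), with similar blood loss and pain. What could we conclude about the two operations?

Because the operation was chosen in routine care, the first question is whether the patients, rather than the technique, could account for 30 minutes. The groups differ by four years in median age and 1.3 kg/m² in body mass index. Even at a generous rough allowance of one or two minutes per index unit, the latter contributes only a few minutes, and it works against lateral suspension, whose patients were heavier. Four years of age should have little effect on time, bleeding or pain. The stronger determinants, namely hysterectomy, prolapse stage and previous surgery, are balanced.

Surgeon or calendar period could matter more, if faster operators favoured lateral suspension or performed it in later years. That might shift the size of the gap and is easily checked in the theatre records, but nothing given suggests an imbalance large enough to create it. There is also a direct anatomical explanation, since lateral suspension avoids dissecting the sacral promontory and usually needs less deep dissection and peritoneal closure.

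The reasonable conclusion is that, in this hospital, lateral suspension with uterosacral shortening takes about half an hour less, most probably because of the technique itself, with no detected difference in blood loss or pain. Confidence intervals would show how large a difference in those two outcomes remains possible. The finding is observational and concerns the perioperative period, so it does not establish which operation gives better durability or fewer mesh complications.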